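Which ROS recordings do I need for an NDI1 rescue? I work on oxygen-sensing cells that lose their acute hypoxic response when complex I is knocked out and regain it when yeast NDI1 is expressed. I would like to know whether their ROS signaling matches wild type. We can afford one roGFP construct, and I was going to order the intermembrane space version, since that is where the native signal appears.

The usual choice is to record in the intermembrane space and assume that matrix ROS still falls in hypoxia, but that can leave you with a normal-looking trace and the wrong conclusion. Order the matrix probe, because the matrix is the side NDI1 faces.

In mouse glomus cells, hypoxia normally raises intermembrane ROS and lowers matrix ROS. With NDI1, both rise. The likely reason is that reduced ubiquinone accumulates and stalls NDI1, which leaks electrons into the matrix. Peroxide may then diffuse outward and imitate the native signal.

1. Remove any GFP reporter coexpressed with NDI1, since it would contaminate the roGFP reading.

2. Put matrix roGFP into wild-type and knockout cells, each with and without NDI1. Wild type with NDI1 is not a neutral control, as the reversal occurs even when complex I is present.

3. Image each cell continuously before, during and after hypoxia at about 15 mmHg. From background-subtracted intensities, calculate R = F400/F484 and ΔR = R(hypoxia) − R(baseline). Take the hypoxic reading before reoxygenation.

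4. Check for recovery, then test the probe with 0.1 mM hydrogen peroxide.

5. Compare signs across genotypes, with positive ΔR meaning oxidation. Let pilot recordings tell you the size and scatter to plan for.

6. Identify the working enzyme using NADH autofluorescence and 1 µM rotenone. In wild type, the drug raises NADH and blocks any further hypoxic rise. With NDI1, it does little and the hypoxic rise persists. NADH may also climb faster in rescued cells.

A reversible matrix rise seen only with NDI1 indicates a rescue with altered ROS compartmentalization. It does not show that ROS drives the rescue, since NADH signaling returns too. The evidence is narrow, and both the leak and the diffusion are inferred. Glomus mitochondria are also unusually oxygen-sensitive, so determine the direction yourself for other cells, other enzymes or chronic hypoxia.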